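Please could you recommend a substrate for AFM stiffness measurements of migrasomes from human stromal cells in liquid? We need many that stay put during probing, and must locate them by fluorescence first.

I would grow the cells on poly-L-lysine-coated glass-bottom dishes and measure the migrasomes where they form. Human marrow stromal cells make them even without migrating, as their edges retract, and tend to carry more on poly-L-lysine than on fibronectin, probably because the fibres are anchored more firmly. Glass gives you both a rigid support and good fluorescence. Choose a low-walled dish with a #1.5 base that clears your AFM head, ideally with a grid for relocating them.

Coat at 5 µg/cm² (0.2 mL of 50 µg/mL for 2 cm²), rinse, seed at about 2,000 cells/cm², and grow for about 24 hours. Prepare several dishes, since only some cells will produce migrasomes. Label with fluorescent WGA at 1 µg/mL for 10 to 15 minutes, then exchange gently into HEPES-buffered saline with calcium and magnesium, keeping the surface submerged. Map positions with a tile scan, covering each cell's whole perimeter, and use each dish within about two hours.

Strong adhesion flattens vesicles and raises their apparent stiffness, and the gain may not hold for stromal cells from other tissues. Compare yield, stability and stiffness against a dish coated with 10 µg/mL fibronectin for an hour at 37 °C, and use fibronectin if you need a physiological matrix.

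There are three useful alternatives:

- For purified migrasomes, coat clean glass with 0.01% poly-L-lysine for 30 minutes, rinse, and let them settle in protein-free buffer for 30 to 60 minutes.
- PEG-passivated glass with streptavidin and biotinylated WGA or an anti-integrin antibody is worth trying if poly-L-lysine ruptures them.
- Poly-L-lysine on mica suits fine topography, but its optics are poorer and you rarely need that flatness for objects this large.

Start with a calibrated cantilever of 0.01 to 0.1 N/m and a rounded tip, using force mapping at 100 to 300 pN and 1 to 2 µm/s. Avoid contact scanning, which sweeps them away. Analyse curves from the apex, keep indentation within about 10 to 20% of the height, and check the tip regularly on a bare area.

Keep the samples unfixed, because aldehydes stiffen them. WGA can also cross-link the surface, so compare a few unlabelled migrasomes found by phase contrast. If they move, lower the force and choose ones at fibre junctions before changing the substrate.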